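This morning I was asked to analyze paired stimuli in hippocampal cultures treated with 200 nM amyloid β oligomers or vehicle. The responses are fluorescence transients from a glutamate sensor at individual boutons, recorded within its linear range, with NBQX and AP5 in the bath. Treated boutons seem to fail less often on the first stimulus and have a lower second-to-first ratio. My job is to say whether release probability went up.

Amyloid and paired pulses make me ask what is detecting the glutamate. When AMPA receptors do that job, desensitization at rest might bias the ratio upward and conceal extra release. That account hasn't been replicated, and labs differ over how desensitization affects the ratio.

Here the detector is a fluorescent sensor, and AMPA receptors are blocked anyway. Their desensitization cannot shape this signal, so I have no reason to add cyclothiazide. I'll analyze the traces normally.

I'll subtract background, correct for bleaching and remove the first transient's remaining tail from the second. For each bouton, I'll divide the mean second amplitude by the mean first, keeping failures in both averages. I'll also count first-stimulus successes using the same detection rule throughout. Then I'll compare treatments, with independent culture preparations as my replicates.

If the fewer failures and lower ratio hold up, I'll report increased release probability. Amyloid's effects vary with dose and preparation, so I'll limit the claim to these cultures at 200 nM and check any other condition afresh.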